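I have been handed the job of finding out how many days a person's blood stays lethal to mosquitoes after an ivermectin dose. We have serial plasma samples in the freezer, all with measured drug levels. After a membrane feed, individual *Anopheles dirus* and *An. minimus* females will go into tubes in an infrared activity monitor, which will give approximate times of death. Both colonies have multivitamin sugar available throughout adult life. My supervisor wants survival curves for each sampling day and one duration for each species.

Precise death times won't help me if the meal is wrong. Compared with blood at the same concentration, plasma kills fewer *An. dirus* and more *An. minimus*. I could exaggerate the gap between their durations while my controls looked perfect, and no shared factor would repair it.

I'll add fresh, compatible red cells to a hematocrit of 0.45 and record each meal as 0.55 times its plasma concentration. I can't yet assume this behaves like fresh blood, so I'll compare the two in both species at matched concentrations that kill only some females.

Continuous vitamins could also shorten the apparent duration for *An. dirus* by raising its LC50. I'll give 5% syrup with 5% sucrose for just 48 hours after emergence, followed by 10% sucrose on fresh cotton daily. Females will fast on water for 16–20 hours and feed at 5–7 days old. Engorged ones will enter the monitor for ten days with 10% sucrose.

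The survival gain from early vitamins is tentative, so my first run needs sucrose-only cohort mates to check both control survival and drug response.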